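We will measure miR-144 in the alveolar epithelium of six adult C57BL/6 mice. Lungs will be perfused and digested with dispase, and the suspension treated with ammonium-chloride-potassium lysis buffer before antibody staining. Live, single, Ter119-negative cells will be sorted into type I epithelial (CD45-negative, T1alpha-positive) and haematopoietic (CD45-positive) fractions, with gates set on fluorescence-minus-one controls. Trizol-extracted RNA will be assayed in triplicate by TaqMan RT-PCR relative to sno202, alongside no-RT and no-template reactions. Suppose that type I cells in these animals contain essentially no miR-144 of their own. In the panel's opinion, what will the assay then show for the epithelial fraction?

If the type I cells make none, any miR-144 I detect must have travelled with them, and the obvious source is erythroid cells, which are rich in it and contribute almost no sno202 once enucleated. So I follow those cells through. Perfusion removes most, and lysis destroys most of the remainder. Nucleated precursors resist lysis better, but they are scarce in healthy adult lung and those richest in miR-144 carry Ter119. A survivor must then escape the Ter119 exclusion and appear T1alpha-positive, while one stuck to an epithelial cell brings its Ter119 along and also faces the singlet gate. A substantial signal would need these largely independent barriers to fail together. Even one stowaway per thousand sorted cells, at roughly a thousand copies each, would average only about one copy per cell.

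Lysis does not destroy the microRNA, though. It releases it, protected by Argonaute, so I also follow the liquid. As a rough estimate, ten million residual red cells might release ten billion copies into a millilitre. Pelleting and washing around the staining step should dilute that a thousandfold or more, leaving about ten thousand copies per microlitre. Each sorted cell brings well under a nanolitre of that sample fluid, the rest of its droplet being sheath, so carryover is at most a few copies per cell and probably much less. Some could adhere to cells, but I see no reason for efficient retention on washed, intact ones, and membrane fragments would carry Ter119. Trizol will recover these traces, and neither the no-RT nor the no-template reaction would flag them, but they remain far below the hundreds of copies typical of an active microRNA.

I expect the epithelial fraction to show normal sno202 amplification, with miR-144 undetectable or appearing only at late cycles near the detection limit. The assay should correctly report essentially no expression, and a faint late trace should be read as background.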